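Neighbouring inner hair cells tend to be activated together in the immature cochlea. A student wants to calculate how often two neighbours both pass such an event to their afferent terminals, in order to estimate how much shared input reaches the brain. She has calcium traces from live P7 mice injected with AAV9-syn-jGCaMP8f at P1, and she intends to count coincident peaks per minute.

Suppose a terminal supplies N photons per frame at rest. A transient of fractional size a adds aN photons, while shot noise is √N. The signal-to-noise ratio is therefore a√N. Clearing a threshold of two standard deviations requires roughly a > 2/√N, so a terminal four times dimmer needs events twice as large.

Let p be the fraction of events detected. A true rate R appears as pR. If misses are independent, a coincidence rate C appears as p²C. Shared large events soften that loss, but normalising by terminal number cannot remove it.

This viral labelling may cut detection roughly tenfold relative to transgenic labelling, so coincidences could suffer even more. She should record from Snap25-GCaMP6s mice, giving expression priority over sensor generation. She should accept ΔF/F0 peaks above two trace standard deviations with half-maximum widths over 200 ms, merge each hair cell's peaks within one second, and then count coincidences.

This argument makes low expression plausible without proving it responsible. Plotting rates against brightness and noise tests its prediction.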